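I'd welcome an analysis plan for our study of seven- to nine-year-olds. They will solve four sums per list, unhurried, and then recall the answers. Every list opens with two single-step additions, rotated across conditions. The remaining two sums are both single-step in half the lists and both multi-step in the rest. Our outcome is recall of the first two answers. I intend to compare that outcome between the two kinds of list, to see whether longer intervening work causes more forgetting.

Your direct comparison is the right one.

The thing to check in such experiments is whether the delay conditions contain different shares of answers from long sums. Children in this age range recall those answers worse. When a fixed mix of lengths is shuffled and every answer is analysed, the easier answers tend to receive the longer delays, which can hide forgetting.

All the answers in your outcome come from single-step additions in positions one and two. Their own length and position already match across conditions. Whatever weakens the answer to a long sum, no such answer enters either side of your comparison.

1. Intermix the two kinds of list through the session, so that practice and tiredness affect them alike. Keep rotating the opening additions as planned.
2. Record the answers that each child gives, along with the time spent on the last two sums. Use those times to confirm that the multi-step endings lengthened the wait.
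3. Mark recall of the first two answers against what the child actually said, with the same rule about order in both conditions.
4. For each child, calculate the proportion recalled in lists with short endings and in lists with long endings.
5. Subtract the long-ending proportion from the short-ending proportion. A positive difference means more forgetting after the longer work.
6. Report the mean difference and its confidence interval, using a paired analysis. For a 95% interval, take the mean plus or minus the appropriate t value times the standard deviation of the differences divided by the square root of the number of children.

Describe the difference as the effect of longer intervening sums, with their extra steps, time and effort taken together. Go ahead with the paired comparison, with no adjustment for the length of the remembered answers' own sums.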